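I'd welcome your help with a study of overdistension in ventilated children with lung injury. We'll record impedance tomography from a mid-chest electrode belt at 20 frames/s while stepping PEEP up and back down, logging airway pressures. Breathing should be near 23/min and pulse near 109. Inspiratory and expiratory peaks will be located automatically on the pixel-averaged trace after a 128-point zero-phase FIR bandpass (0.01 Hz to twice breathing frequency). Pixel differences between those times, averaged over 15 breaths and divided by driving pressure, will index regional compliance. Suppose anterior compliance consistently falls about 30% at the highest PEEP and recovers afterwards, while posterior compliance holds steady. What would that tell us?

Let's start with the signal: impedance rises as air enters lung, so tidal change divided by driving pressure tracks regional compliance. Blood pulsation also contributes, especially anteriorly. However, breathing is at 0.38 Hz, our cutoff is 0.77 Hz and the pulse is at 1.8 Hz, so filtering and averaging should leave very little cardiac signal.

Could we be picking the wrong frames? A zero-phase filter adds no delay, although smoothing an asymmetric breath can move its extremes slightly. We have about 52 frames per breath. For a roughly sinusoidal trace, missing both extremes by two frames costs about 3%, whereas losing 30% takes six or seven frames. That error would also have to appear only at the highest PEEP and spare the posterior pixels, which use the same frames. Without a real mechanical change, we would expect both regions to stay steady or shift together.

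We can therefore read this as reversible anterior overdistension at the highest PEEP, assuming the children are supine. The nondependent lung has reached the flatter part of its pressure-volume curve, with no net posterior compliance gain to offset it. Within the slice we image, that argues for PEEP below the step where anterior compliance falls.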